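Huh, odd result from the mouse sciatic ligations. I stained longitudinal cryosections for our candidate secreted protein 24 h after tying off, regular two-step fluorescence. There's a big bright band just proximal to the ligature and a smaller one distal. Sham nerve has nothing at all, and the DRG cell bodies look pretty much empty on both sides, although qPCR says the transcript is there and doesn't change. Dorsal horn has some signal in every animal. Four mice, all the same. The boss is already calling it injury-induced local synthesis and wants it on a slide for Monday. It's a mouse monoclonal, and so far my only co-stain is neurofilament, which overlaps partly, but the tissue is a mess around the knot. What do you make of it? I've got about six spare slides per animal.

I'd first suspect endogenous mouse IgG, which floods injured nerve and binds your anti-mouse secondary. If the signal is real, dammed axonal transport is likelier than local synthesis. Rapid export would explain the dorsal horn signal and could leave too little in cell bodies and sham axons for two-step fluorescence to detect, with returning cargo forming the distal band.

Before Monday, use three slides per animal:

- Omit the primary. Persistent bands implicate IgG or autofluorescence.
- Repeat with anti-mouse Fab blocking and a subclass-specific secondary, keeping one section without primary.
- With that blocking, co-stain using rabbit anti-CGRP or anti-APP. Overlap in swollen axons beside the knot supports transport.

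If the signal holds up, try tyramide amplification on sham nerve and DRG to look for that sparse pool. Keep the blocking and no-primary control, since background rises too.

Local synthesis would need further evidence, starting with nerve in situ hybridisation and a double ligation. For now, title the slide "Immunoreactivity accumulates at the ligature".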